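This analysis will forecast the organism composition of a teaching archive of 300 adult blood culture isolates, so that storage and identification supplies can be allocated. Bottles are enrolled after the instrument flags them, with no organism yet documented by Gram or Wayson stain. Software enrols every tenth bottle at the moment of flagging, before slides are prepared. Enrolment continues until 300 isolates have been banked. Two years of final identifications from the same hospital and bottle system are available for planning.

Enrolment precedes staining, so an organism's visibility cannot affect its entry into the archive. Had eligibility required two smears that were read as negative, the routine isolate mix would mislead. Readily seen staphylococci would be largely removed, and yeasts, especially Candida albicans, could form about half of the remainder. Here the bottles are a systematic sample of all flags, and we will use routine frequencies without weighting for stain misses.

We will exclude quality control material from the historical records and count repeat and mixed cultures by the same rules as the archive. Each group's proportion, p, will be its isolate count divided by all isolates. Its forecast will be 300p, with an approximate 95% range of 300p ± 1.96√[300p(1 − p)]. Exact binomial limits will replace this approximation for groups expected to contribute fewer than ten isolates.

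Supplies will be allocated at the upper end of each range. After 150 isolates, we will compare observed and predicted counts and adjust the remaining orders if the hospital's organism mix has shifted.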